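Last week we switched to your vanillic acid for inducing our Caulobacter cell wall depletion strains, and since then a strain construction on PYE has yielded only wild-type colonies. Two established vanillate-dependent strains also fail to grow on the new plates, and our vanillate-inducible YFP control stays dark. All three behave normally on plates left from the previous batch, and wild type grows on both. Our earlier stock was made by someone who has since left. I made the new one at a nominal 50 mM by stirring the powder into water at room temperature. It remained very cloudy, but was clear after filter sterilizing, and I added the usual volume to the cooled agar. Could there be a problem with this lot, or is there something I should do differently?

The lot is probably fine. Most of the vanillic acid almost certainly stayed undissolved and was removed by the filter. The free acid dissolves to only about 1.5 g/L in room-temperature water, whereas 50 mM requires 8.4 g/L. Your former colleague probably neutralized it with NaOH.

For 100 ml of 50 mM stock, stir 0.84 g into 80 ml of water and slowly add 1 M NaOH. It will take about 5 ml, with the last portion added dropwise, to reach pH 7.5. Once it is completely clear, make up to volume, filter sterilize and freeze in aliquots protected from light. Add 10 ml per liter of cooled PYE agar for the usual 0.5 mM, or use your established concentration.

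Discard the cloudy preparation's filtrate and the plates made from it. Test the fresh stock on your YFP control in liquid PYE, where you should see signal within a few hours, and streak one dependent strain on fresh and old plates. If a fully dissolved stock still fails, send us the lot number so we can investigate.

Too little inducer would also explain recovering only wild type, since the desired depletion strain could not grow. If you saved the first-crossover integrants, just repeat the outgrowth and counterselection with vanillate present throughout. If your controls recover but you still get only wild type, try M2G with vanillate at every step before screening more colonies. Some envelope depletion strains, such as those for OpgH, can be hard to build on PYE, possibly because of its low osmolarity.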